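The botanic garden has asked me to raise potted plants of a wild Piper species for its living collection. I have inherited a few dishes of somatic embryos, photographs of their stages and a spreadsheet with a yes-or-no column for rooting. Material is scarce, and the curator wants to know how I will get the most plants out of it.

That rooting column will not be enough, because a threadlike root and a solid taproot both earn a yes. I will add thickness, branching, glassiness and survival.

My first variable should be the sugar supplied during conversion. Cultivated black pepper makes weak roots on 3% sucrose, and about half its plantlets fail in soil despite extra rooting on charcoal. Given 3% glucose instead, it makes strong taproots and hardly any fail after direct potting. That knowledge is confined to closely related varieties hardened indoors. My species might prefer sucrose or maltose, so I will borrow the procedure as a test.

First, I will protect the stock. Black pepper multiplies in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, and 3% glucose suppresses that stage, so my reserve stays off glucose.

Next, I will prepare two batches of full-strength, hormone-free liquid SH, one with 30 g/L glucose and one with 30 g/L sucrose, both at pH 5.8 and autoclaved at 121°C for 15 minutes. Each gets at least three 250 mL flasks holding 50 mL and about 50 mg of counted torpedo to cotyledonary embryos. They will shake near 25°C under 16-hour days, with a medium change on day 15.

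Around day 30, I will pot sturdy green plantlets in half sand, half potting soil. Weak rooters will go onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal, and I will record which needed it. Pots will spend 15 days under damp clear bags at 70% room humidity, with light and temperature unchanged.

Finally, I will multiply conversion by survival, adopt the better route and divide the curator's target by that yield. I cannot claim a mechanism, since glucose has nearly twice the molarity here and separating osmotic effects would take equimolar controls.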